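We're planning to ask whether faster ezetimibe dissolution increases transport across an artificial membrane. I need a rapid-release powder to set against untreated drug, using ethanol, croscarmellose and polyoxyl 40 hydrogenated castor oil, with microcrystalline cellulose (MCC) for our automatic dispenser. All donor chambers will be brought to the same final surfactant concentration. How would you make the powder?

Surfactant effects on the membrane would be most people's objection, but you have matched that across chambers. What remains open is whether something included purely for handling will be present as the solvent evaporates. That is when particles take shape, and a bystander can change how readily they later release their contents.

Your dispensing aid, MCC, could do this. Dried with ezetimibe, it can leave release close to that of untreated drug. You might conclude that dissolution rate doesn't affect transport when you had hardly varied it.

Begin by keeping MCC out of the wet step. Per gram of drug, dissolve 0.5 g surfactant with it in a little ethanol and knead into 2.5 g croscarmellose. Dry for 24 hours at 40 °C, take the 0.3–0.85 mm granules, and add 10 g dry MCC. This order can roughly double early release where extra surfactant fails.

Reports conflict, though: drying with MCC can also accelerate release, and your medium may change the ranking. Solubility and crystallinity won't settle it. Measure early dissolution in your donor medium for this powder, a dry blend, and an identical composition dried with MCC and sieved alike, then take the fastest forward.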